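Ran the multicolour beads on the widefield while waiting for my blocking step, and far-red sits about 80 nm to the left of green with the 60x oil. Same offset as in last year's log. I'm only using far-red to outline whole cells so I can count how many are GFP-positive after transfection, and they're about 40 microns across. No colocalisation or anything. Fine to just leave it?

Yes, leave it. An 80 nm shift is 0.2% of a 40 micron cell's width and below the resolution of your objective, so it won't change which outline a GFP signal falls in. A small chromatic offset is normal, and matching last year's value suggests the alignment is stable. Log today's measurement and carry on staining.

For the count itself, these will matter more:

- Set the GFP-positive threshold using untransfected or mock-transfected cells imaged with the same settings.
- Choose fields and focus in far-red, so you aren't drawn towards bright green cells.

You would only need to correct the offset if you later measured colocalisation or distances between small structures, in which case you could register the channels using a fresh bead image.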